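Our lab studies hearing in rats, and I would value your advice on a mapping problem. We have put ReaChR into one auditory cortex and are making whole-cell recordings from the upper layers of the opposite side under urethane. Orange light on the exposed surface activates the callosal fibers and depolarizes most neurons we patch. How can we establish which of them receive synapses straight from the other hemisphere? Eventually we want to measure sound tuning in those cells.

Use strong light and 1 mM topical tetrodotoxin (TTX), with no 4-aminopyridine (4-AP). Slice experience suggests that TTX will erase everything unless 4-AP is added. In the intact brain, however, brightly lit terminals keep releasing, presumably because the opsin depolarizes them sufficiently, while relays that need spikes fail. You can therefore spare your rats a convulsant. Avoid the micromolar bath dose too, as deep relays might escape it.

Collect baseline EPSPs using 2 ms pulses of about 20 mW over a 400 µm spot. Apply TTX, verify that the neuron cannot fire to injected current, and retest. A remaining EPSP indicates direct input. From roughly 15 neurons, pick the baseline latency that best distinguishes the two outcomes, likely around 5 ms. If the separation is clean, use latency alone, with unchanged lighting, during your tuning experiments.

Support for this comes from mouse motor cortex and is limited, so try a known direct pathway in your rats. Should that fail in TTX, examine light delivery and expression before considering 4-AP.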